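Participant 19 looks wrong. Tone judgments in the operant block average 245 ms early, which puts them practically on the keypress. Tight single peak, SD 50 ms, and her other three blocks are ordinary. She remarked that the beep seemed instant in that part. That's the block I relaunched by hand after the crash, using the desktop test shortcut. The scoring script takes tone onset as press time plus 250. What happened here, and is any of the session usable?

The test shortcut almost certainly ran that block with no tone delay. Your script then assumed a tone 250 ms later than the real one, turning an error of about +5 ms into -245. That explains both the tight peak and the instant beep.

Check the shortcut's arguments and config, and her raw log, copying the files first so nothing gets overwritten. If the delay isn't recorded, launch the same way and record the key click and beep on your phone. Should the gap really be 250 ms, she probably judged the press, so check which instructions appeared.

Either way, that block can't give you tone binding or total binding. Rescoring won't rescue it, because an immediate tone is a different condition. Her baselines and action binding are usable, provided those blocks ran with the normal settings, so verify any that followed the relaunch. If your plan requires complete sessions, replace her and record a technical exclusion.

Check whether anyone else was started from that shortcut, then take it off the desktop and have the task log tone onset for the scoring script to read.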